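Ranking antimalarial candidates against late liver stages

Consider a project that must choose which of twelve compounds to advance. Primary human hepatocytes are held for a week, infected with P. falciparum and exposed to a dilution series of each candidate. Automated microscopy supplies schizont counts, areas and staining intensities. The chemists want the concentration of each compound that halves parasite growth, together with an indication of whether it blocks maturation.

Potency estimates depend on good growth in the vehicle controls. Sparse, stunted schizonts leave little signal to inhibit, so the medium must be settled before any curve is fitted.

The familiar cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189 is a poor default. It maintains hepatocyte differentiation, yet tends to give fewer and smaller schizonts than B27 medium, despite containing three individually helpful compounds. Neither host condition nor the merits of the ingredients can qualify a mixture.

Begin with serum-free Williams' E plus B27, which extends permissiveness by roughly a week over conventional serum medium. Evaluate supplements separately against the intended readout. IWP2 (0.5 µM) fits a growth assay because it raises area, DNA content and MSP1. SB431542 (10 µM) chiefly favors counts and MSP1, while DAPT (5 µM) favors counts and area. Supply the supplement daily from the day after plating, resuming after the three-hour inoculation without reverting to serum medium.

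Any proposed blend must then surpass two controls, the unsupplemented B27 base and the blend's best ingredient, with donor and sporozoite batch held constant. Smaller blends are uncharacterized, and evidence on the full cocktail is narrow, so this local comparison is essential.

Read plates on days five and seven, as day three precedes the size differences. Analyze counts, HSP70 area, DAPI and MSP1 separately, and monitor host nuclei for toxicity. Use about 100 schizonts per well and compare medians across at least three independent experiments. Verify Wnt dependence with CHIR99021 (3 µM), which should lower day-five area but spare counts.

Only then titrate the candidates. Calculate percent growth as 100 × treated median area / vehicle median area, fit it against log concentration, and read off the concentration giving 50%. Report counts and MSP1 alongside it. Because supplements might act directly on the parasite, confirm leading candidates in the base medium too.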